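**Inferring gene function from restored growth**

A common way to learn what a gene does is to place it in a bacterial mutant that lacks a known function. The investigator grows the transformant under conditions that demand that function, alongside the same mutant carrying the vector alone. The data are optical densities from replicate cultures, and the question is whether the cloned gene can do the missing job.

A quick reading credits any growth advantage to the gene, although the difference may come from damage to the control. The *E. coli* metal-uptake mutant GR536 illustrates how. It carries prophage ϕ80, and intact pBAD30 promotes lysis. Interrupting the cloning site lessens the damage, so an irrelevant insert can seem beneficial, however many replicates are run.

The essential safeguard is to give the control its own controls. Grow the candidate and empty vector alongside the plasmid-free host and a vector with an unrelated insert or cloning-site deletion. Add an inactive version of the gene where possible. When the empty-vector culture alone struggles, suspect an artefact.

Record density roughly every six minutes, and examine the region below OD600 0.25 on linear axes. A pause or fall there can vanish in logarithmic plots or sparse readings, because survivors regrow. Repeat in nutrient-replete medium, where persistent lysis argues against starvation.

Next, centrifuge samples collected near the pause and spot tenfold dilutions of supernatant on sensitive bacteria in soft agar. Plaque-forming units per millilitre equal plaques × fold dilution / millilitres spotted. An absence of plaques on a matched receptor knockout, Δ*fhuA* for ϕ80, supports the phage's identity, and sequencing can confirm the prophage. Take viable counts as well, since good growth does not exclude high titres.

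To repair an affected assay, adopt an inactive-insert or cloning-site-deleted control and excise FRT-flanked host resistance cassettes with FLP recombinase. Both changes reduce lysis in GR536, but neither removes the prophage. Confirm that the replacement grows like the plasmid-free host with no early collapse. Complementation then means outgrowing validated controls specifically under restriction, while a transport claim also needs uptake measurements.

This effect is documented for one host–vector pair, and its mechanism is unknown. A prophage alone does not discredit a strain, and an empty vector that passes remains suitable.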